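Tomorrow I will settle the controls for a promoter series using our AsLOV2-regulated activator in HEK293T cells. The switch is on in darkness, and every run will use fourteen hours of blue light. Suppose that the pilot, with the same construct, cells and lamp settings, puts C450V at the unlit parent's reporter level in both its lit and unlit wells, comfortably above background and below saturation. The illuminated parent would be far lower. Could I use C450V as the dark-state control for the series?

I know when this mutant causes trouble. In a Gal4-VP64 insertion switch in HEK293T-derived cells, it can respond strongly to overnight illumination, and it lowers output even in darkness. Q513L does not respond to light there. Because results differ between labs, what counts is a check of my own construct under my own exposure.

The pilot is exactly that check. If it reads as supposed, C450V holds the parent's dark level through the same fourteen hours that I will use later. Its dark/light ratio is near one, and its absolute output is right. The drop in the illuminated parent shows that enough light reaches the cells. Since this switch is on in darkness, a missing or dead protein could not produce that signal, and an unsaturated reporter would not be hiding a change at its ceiling. Whatever makes C450V respond elsewhere, it would be doing its job here, and making Q513L would not alter my choice.

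I can therefore run the series in the ordinary way.

First, I will transfect each promoter reporter with either the parent or C450V, in replicate, using the pilot's DNA amounts. I will include untransfected wells for autofluorescence.

Second, I will prepare matching plates, cover one, and illuminate the other for fourteen hours at the pilot's intensity.

Third, I will read both plates with the same settings, subtract autofluorescence, and make sure that the stronger promoters remain within range.

Fourth, I will calculate the dark/light ratio for each pairing and plot the absolute values alongside it. That lets a reader see both the parent's switching and the control's position at the dark level.

Given that pilot result, I will keep C450V and start the promoter series without any further mutagenesis.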